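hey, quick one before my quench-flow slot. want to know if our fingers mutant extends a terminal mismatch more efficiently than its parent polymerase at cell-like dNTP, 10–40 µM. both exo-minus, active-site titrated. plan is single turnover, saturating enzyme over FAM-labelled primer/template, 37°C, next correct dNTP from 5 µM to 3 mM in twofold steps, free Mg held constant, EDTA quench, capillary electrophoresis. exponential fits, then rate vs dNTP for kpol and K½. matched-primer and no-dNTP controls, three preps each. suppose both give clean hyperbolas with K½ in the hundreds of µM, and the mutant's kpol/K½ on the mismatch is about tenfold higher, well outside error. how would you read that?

Picturing a polymerase on that mismatched end at 10–40 µM dNTP, I see it mostly waiting without a productively bound nucleotide, because K½ is in the hundreds of micromolar. Its extension rate is then approximately kpol/K½ times the dNTP concentration, so that ratio is the relevant comparison. Even with K½ values as different as 100 and 900 µM, a tenfold ratio would mean roughly a seven- to thirteenfold rate advantage at 40 µM. Your titration also covers that range directly.

During a slow extension, the enzyme may fall off, or the primer may fray and visit the exonuclease site. Saturating enzyme should make rebinding fast, and neither protein can appreciably trim the mismatch, which the no-dNTP controls check. Time spent in rapidly exchanging unproductive states is a real part of extension efficiency. A slowly exchanging population would show up as a second phase or reduced amplitude in the time courses.

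Could the difference come from the reagents? Millimolar dNTP binds magnesium and could distort the plateau, but you hold free magnesium constant. Active-site titration and enzyme excess make unequal active fractions an unlikely explanation. EDTA can let an already committed complex finish after quenching, which matters for assigning kpol to chemistry, but should matter little for comparing slow mismatch extension.

That leaves the scope of the claim. K½ need not be a binding constant, so the result would not identify which step the fingers mutation alters. Your matched-primer data will indicate whether the gain is specific to mismatches, and cellular mutation rates would also depend on proofreading and repair. Your question requires none of those further claims.

I would go ahead as planned and read that result as the mutant extending this mismatch roughly ten times more efficiently than its parent at 10–40 µM dNTP, in this sequence and exo-minus background. I am quite confident that the risk of an artefact is low.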